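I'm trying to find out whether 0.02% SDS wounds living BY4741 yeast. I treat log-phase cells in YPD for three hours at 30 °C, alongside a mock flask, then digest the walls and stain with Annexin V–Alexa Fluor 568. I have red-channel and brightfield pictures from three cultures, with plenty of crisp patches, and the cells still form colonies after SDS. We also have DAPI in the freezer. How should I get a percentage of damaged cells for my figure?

You will need another staining run, because those pictures cannot distinguish wounds from bud scars, which also bind Annexin V. Around half your cells have scars, and mock subtraction misses new wounds on already positive cells.

1. Digest fresh treated and mock cells with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol (60–90 minutes, room temperature).
2. Give them 20 minutes in Annexin V, add Calcofluor white, and take two-channel stacks spanning each cell.
3. Omit patches at chitin rings, which are scars. Include patches at chitin spots, because chitin builds up at wounds.
4. Plot 100 × (cells with a non-scar patch) / (all cells scored), labeled as phosphatidylserine exposure outside scars. Show lysed or solidly stained cells separately.
5. Make sure mock patches are mainly on scars, since this pattern is not established across strains.

Use your DAPI on undigested cells for 15 minutes, comparing medium, SDS, 20 mM EGTA, and SDS plus EGTA. Expect severalfold more positives with the combination, apparently because removing calcium stalls resealing. EGTA may also weaken cells, so present that as supporting evidence.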